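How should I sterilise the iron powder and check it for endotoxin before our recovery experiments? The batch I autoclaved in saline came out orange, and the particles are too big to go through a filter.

Use dry heat without oxygen. The orange is rust from hot saline, so discard that batch. Put single doses of dry powder in glass vials and hold them at 250 °C for at least 30 minutes under argon or vacuum, which both sterilises and destroys endotoxin. Cool fully before admitting air gradually, since fine iron can ignite. Trial a small amount and check that it still disperses and pulls normally.

If the powder has an organic coating or you lack a suitable oven, have it gamma irradiated dry at 25 kGy, though that won't reliably remove endotoxin. Either way, suspend it in sterile, pyrogen-free saline just before injection.

For endotoxin, shake a dose in endotoxin-free water for an hour, pull the iron down with a magnet, and test the liquid by LAL or recombinant factor C assay. Iron can interfere, so include a blank and a spiked sample, diluting until spike recovery is 50 to 200%. The usual intravenous limit is 5 EU/kg, or 1.5 EU per dose for a 300 g rat.

Extraction can miss particle-bound endotoxin, so put an endotoxin indicator vial through the heat cycle and look for a thousandfold reduction. Confirm sterility by incubating treated powder in tryptic soy and thioglycollate broths for 14 days.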